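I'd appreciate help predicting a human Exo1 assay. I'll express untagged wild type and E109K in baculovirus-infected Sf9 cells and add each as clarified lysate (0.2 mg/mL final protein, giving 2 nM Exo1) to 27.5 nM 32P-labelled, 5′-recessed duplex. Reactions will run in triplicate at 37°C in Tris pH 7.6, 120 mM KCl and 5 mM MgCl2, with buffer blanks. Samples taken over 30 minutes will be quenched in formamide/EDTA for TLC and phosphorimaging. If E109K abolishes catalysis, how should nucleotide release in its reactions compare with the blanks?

The ingredient I would look at hardest is the lysate. At roughly 94 kDa, 2 nM Exo1 is about 0.2 μg/mL, only 0.1% of the protein you are adding. The rest includes Sf9 nucleases and the baculovirus alkaline nuclease, itself a 5′ to 3′ exonuclease. Your magnesium supports these enzymes too, and neither pH 7.6 nor 120 mM KCl can be relied on to silence them. Lysate nucleic acids will compete somewhat, but cleaving just 3 nM substrate in 30 minutes would consume about a tenth of it. The buffer blanks contain none of this activity.

The label is also a potential substrate. If it is a 5′ phosphate, lysate phosphatases can remove it without cutting DNA, and they can convert released nucleotide to inorganic phosphate. A TLC system that resolves phosphate from dNMP reveals that problem, but it cannot tell you which nuclease made the dNMP.

I would therefore expect nucleotide release in the E109K reactions to rise clearly above the blanks even if the mutant is completely dead. It could approach wild type if background dominates, although its size has to be measured. Run lysates from cells infected with a control virus and with a catalytically dead construct such as D173A, matched for total protein and harvest time. An inactive E109K should track those, and the comparison is informative only if wild type clearly exceeds them. If it doesn't, purify the proteins in parallel before judging the mutation.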